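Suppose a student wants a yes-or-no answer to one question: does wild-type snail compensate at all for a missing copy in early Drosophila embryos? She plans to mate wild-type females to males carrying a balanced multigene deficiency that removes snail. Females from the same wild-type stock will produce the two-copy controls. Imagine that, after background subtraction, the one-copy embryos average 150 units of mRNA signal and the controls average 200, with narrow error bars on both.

**Question 1. How should she obtain and interpret the ratio?**

She should collect embryos from both crosses, stain them together, identify those with one snail copy, and compare them with controls at the same stage under the same imaging settings. She then calculates R, the mean one-copy signal divided by the mean two-copy signal. If the remaining copy made no adjustment, R would be 0.5. With the supposed values, R = 150/200 = 0.75. Finally, she checks that the uncertainty interval for R excludes 0.5, as it would with narrow errors around these means.

**Question 2. When does it matter which parent carries the deficiency?**

It matters when the aim is to say how much compensation occurs. For early snail expression, a balanced multigene deficiency gives an R about 0.25 higher when it comes through the mother, probably as a result of her genotype. The fraction of lost expression recovered is 2R − 1, so this shift can make partial recovery look complete. In a poorly compensating mutant, it can also turn an apparent absence of recovery into partial recovery. For such questions, one crosses in both directions and reports both ratios if they differ. The provisional estimate is then the one from deficiency fathers, with mothers matched to those of the controls.

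**Question 3. Does this student need the second cross?**

She does not, because she asks only whether wild-type snail compensates at all. Its ratio lies well above 0.5 in either direction. Her cross is also the one that gives the lower ratio, and her two groups have mothers of the same genotype. Reversing the parents would raise the number and leave her answer unchanged. She should keep the single cross and, given the supposed readings, conclude that wild-type snail does compensate.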